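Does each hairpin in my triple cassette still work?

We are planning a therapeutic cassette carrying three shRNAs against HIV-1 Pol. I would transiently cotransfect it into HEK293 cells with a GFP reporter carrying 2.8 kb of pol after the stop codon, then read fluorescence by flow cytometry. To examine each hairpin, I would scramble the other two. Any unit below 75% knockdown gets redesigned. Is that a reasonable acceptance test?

Best answer: Your signal falls when a hairpin silences the transcript carrying both GFP and its target, so the number reflects the reporter as well as the hairpin. In this system, most anti-Pol hairpins show less knockdown on inserts of 1.5–3 kb than on roughly 500 bp. Expect an average shortfall near 15 percentage points, which could have you redesigning a sound unit.

Give each hairpin its own reporter, with 425–650 bp of pol directly after the GFP stop codon. Make sure each fragment contains only one of the three sites. That also lets you test the intact cassette without scrambling anything.

On each reporter, run the cassette, the matching single hairpin, a non-targeting hairpin and empty vector. Include an untargeted red reporter throughout. At 48 hours, divide each green/red ratio by the empty-vector ratio and subtract from one. Look for over 75% knockdown with red near the control level.

Short reporters sometimes disagree with the native transcript, so confirm your finalists there. Redesign the cassette units that underperform their single-hairpin counterparts on the same short fragment.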